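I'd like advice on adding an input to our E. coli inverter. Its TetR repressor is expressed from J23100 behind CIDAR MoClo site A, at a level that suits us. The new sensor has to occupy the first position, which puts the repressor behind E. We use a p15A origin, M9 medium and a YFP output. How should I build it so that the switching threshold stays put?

Look first at what will lie immediately beside the relocated promoter. A part's catalogue boundaries can be narrower than the area its binding protein occupies, and then cloning leftovers become functional sequence.

RNA polymerase contacts DNA upstream of the -35 box, which is probably why replacing the four-base A scar with E weakens J23100 about 12.5-fold. A direct transfer would give you much less TetR, so the output could leak or switch early, and you might blame the new sensor.

Since you cannot keep A, insulate the promoter with a screened spacer. One merely designed to lack structure and promoter motifs is unreliable. Make fluorescent reporter versions behind A and E, and take A as your target. In the E version, insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers that each carry 18 degenerate bases. Digest with DpnI and blunt-ligate. Measure about two 96-well plates of clones by flow cytometry, then retest and sequence those whose geometric means match the target. Transfer spacer and promoter together to the repressor unit, and verify the threshold in the completed inverter.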